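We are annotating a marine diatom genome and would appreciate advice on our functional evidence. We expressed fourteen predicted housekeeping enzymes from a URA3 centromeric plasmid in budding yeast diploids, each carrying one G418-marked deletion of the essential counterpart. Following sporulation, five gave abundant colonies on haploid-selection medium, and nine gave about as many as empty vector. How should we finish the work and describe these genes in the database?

Dissect tetrads for all nine before annotating any as unable to complement. Selection plates can miss perhaps a third of functioning constructs, including weak rescuers and even native genes. Support for that figure is narrow and other groups' results vary, so check it for your diatom by listing both assays side by side.

Include native-gene and empty-vector strains, however they plated. Lay out twenty tetrads per strain on nonselective agar, adding more until about fifteen wild-type spores have the plasmid. After a week, test all survivors, taking particular care over third spores and pinprick colonies. A rescued spore tolerates G418, needs no uracil, and dies on 5-FOA.

When such spores recur, enter "complements," adding "partial" if they are consistently smaller than their native-rescued equivalents. When there are none despite native rescue, enter "does not complement." Withhold judgment if the native gene fails or deletion spores live with empty vector.

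Accept your five positives after confirming plasmid dependence. Avoid removing a predicted function over a negative, since diatom proteins may be poorly expressed or mislocalized in yeast.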